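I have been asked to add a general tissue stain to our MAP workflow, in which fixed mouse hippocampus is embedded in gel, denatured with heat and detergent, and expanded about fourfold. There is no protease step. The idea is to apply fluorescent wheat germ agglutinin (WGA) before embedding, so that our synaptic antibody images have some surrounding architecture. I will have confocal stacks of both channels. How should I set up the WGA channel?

Skipping the protease doesn't make this safe. WGA signal is poorly retained with standard anchoring in denaturation protocols too, and that loss adds to a 64-fold dilution. Neither a bright slice nor our good antibody retention tells me what will remain.

I want biotinylated WGA instead, followed by a wash and streptavidin acrylamide, which brings its own gel anchors. Both go in before gelation, with free biotin kept away so that the readout sites stay open. After denaturation and washing, I'll add a biotin-coupled dye, wash and expand. This gives brighter signal in MAP, although the size of the gain isn't established. The amounts I have are for digested 100 µm sections, so I'll need to confirm that they suit ours.

Because results differ between labs, I'll process three neighboring slices: fluorescent WGA, the streptavidin version, and that version without WGA to show background. All get identical imaging settings. If fluorescent WGA shows the architecture, it stays. If it is dim and the streptavidin version clearly beats both other slices, I'll switch.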